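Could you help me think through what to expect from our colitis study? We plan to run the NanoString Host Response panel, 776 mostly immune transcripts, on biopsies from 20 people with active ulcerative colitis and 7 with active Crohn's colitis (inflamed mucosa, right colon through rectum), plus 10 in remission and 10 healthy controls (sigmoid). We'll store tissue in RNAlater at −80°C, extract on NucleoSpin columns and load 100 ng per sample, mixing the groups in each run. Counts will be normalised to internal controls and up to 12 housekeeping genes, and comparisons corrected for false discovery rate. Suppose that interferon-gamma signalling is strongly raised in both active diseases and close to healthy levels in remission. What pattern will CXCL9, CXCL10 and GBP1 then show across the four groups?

Let's start with the biology. Interferon-gamma activates STAT1, which drives CXCL9, CXCL10 and GBP1 in epithelial, stromal and myeloid cells. Now we follow a biopsy through the workflow and ask whether anything could erase or invent that signal.

First, could handling alter the transcripts? RNAlater is concentrated salt that also precipitates proteins and stops transcription. It penetrates small biopsies quickly, leaving little opportunity for induction. Freezing disrupts cells, but their RNA is already protected. The lysis buffer denatures RNases, DNase removes genomic DNA, and the silica column mainly loses short RNAs, whereas ours are ordinary, much longer messages. Tube walls may adsorb a little RNA without favouring these genes. We would need a severalfold, group-specific loss to hide the signal, and none of these steps supplies one.

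Second, could the counting mislead us? Residual guanidine or wash ethanol can disturb quantification or hybridisation, but the barcoded probes bind directly, with no enzyme to inhibit. Any bias from fluorescent labels or the capture surface is shared across groups, which we have mixed within runs. Our 100 ng input is standard. Inflammation may shift individual housekeepers, but averaging the stable ones should leave an error far smaller than strong induction.

Third, we are comparing inflamed tissue from several sites with sigmoid controls. Regional differences are real, but for these genes they should be modest beside active inflammation.

So we expect all three transcripts to be clearly raised in both active ulcerative colitis and active Crohn's colitis, roughly severalfold to tens of times, with the chemokines probably rising more than GBP1. Remission should sit close to the healthy controls. The active-versus-healthy differences should survive false discovery correction, although the seven Crohn's samples give a less precise estimate. These genes will mark activity and are unlikely to separate the two diseases.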